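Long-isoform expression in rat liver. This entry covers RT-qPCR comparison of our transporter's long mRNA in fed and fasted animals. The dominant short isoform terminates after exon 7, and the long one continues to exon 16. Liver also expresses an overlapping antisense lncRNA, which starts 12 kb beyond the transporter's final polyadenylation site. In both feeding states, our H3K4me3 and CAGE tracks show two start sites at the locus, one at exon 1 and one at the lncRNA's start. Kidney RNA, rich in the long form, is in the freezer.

Use an ordinary primer pair in the distal exons. Such pairs mislead when an antisense promoter sits inside the host gene and also drives a sense RNA that splices onto the remaining exons, as happens at Trdn in mouse heart. Here the antisense promoter lies beyond the end of the gene. Any sense RNA it made would travel away from the transporter's exons, and the tracks show no internal start.

1. Design primers across a distal junction, such as exons 14–15, for a product of 80–150 bp. The short isoform lacks these exons. Requiring a splice also excludes the overlapping antisense RNA, which does not carry the host's junctions.
2. Treat the RNA with DNase and reverse transcribe equal amounts in one batch. This keeps differences in cDNA yield from resembling an effect of fasting.
3. Run a dilution series of kidney cDNA and plot Cq against log10 input. Calculate E = 10^(−1/slope), because quantification depends on the true amplification factor per cycle. It should be close to 2.
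4. Check the melt curve and product size, since a dye reports primer dimers and off-target products along with the intended one.
5. Run the liver samples in technical triplicate, with no-template and no-RT controls to reveal contamination. Include kidney on every plate so that all plates share a calibrator.
6. Calculate Q = E^(Cq of kidney − Cq of sample). Divide by the geometric mean of Q for two reference genes to correct for input. Choose references that are stable during fasting, because several common ones respond to it.
7. Compare the log-transformed values between groups, treating each animal as one replicate, since repeated wells measure only technical variation. Report the result as the change in long-isoform mRNA.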